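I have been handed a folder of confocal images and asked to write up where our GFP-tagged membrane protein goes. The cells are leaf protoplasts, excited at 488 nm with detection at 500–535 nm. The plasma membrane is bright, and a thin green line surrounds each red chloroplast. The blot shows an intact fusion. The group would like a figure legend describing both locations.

Before naming a second membrane, I need to know what emits that line. Chlorophyll peaks in the red, but chloroplasts also give green autofluorescence at these settings, and it can trace their edges. Neither shape nor color settles this, and the blot cannot identify the light.

The deciding measurement is green-channel fluorescence lifetime. I'll compare the line with the plasma membrane, where GFP should be around 2–3 ns, and with the chloroplast interior, which usually decays faster. If I can't get lifetime hardware, I'll unmix spectra using GFP and unlabeled chloroplasts as references.

I also need GFP-free protoplasts at identical power, gain and display settings. Then I'll scan wavelengths for better contrast, starting with 482 nm excitation and 525–542 nm detection. If the line lacks GFP's lifetime, or vanishes while the plasma membrane stays bright, I'll treat it as background. If it proves to be GFP, markers or immunogold come next.

For now my legend says plasma membrane, with possible chloroplast autofluorescence. Even a negative result won't exclude trace amounts in the envelope.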